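Why might a sound assay fail on healthy material?

Cereal breeders estimate winter hardiness from the fluorescence of leaves frozen and thawed in the laboratory. Freshly cold-hardened leaves predict survival poorly, while leaves that have weathered weeks of frost do better, possibly because frost changes their photosynthetic membranes. In general, a uniform procedure cannot undo what a specimen has lived through.

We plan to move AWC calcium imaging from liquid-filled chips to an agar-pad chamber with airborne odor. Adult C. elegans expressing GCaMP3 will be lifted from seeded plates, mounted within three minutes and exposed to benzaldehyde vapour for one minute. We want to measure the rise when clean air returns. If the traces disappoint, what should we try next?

Here too the specimens arrive in a state set elsewhere, which may outlast mounting. Recent feeding corresponds to the leaves' recent weather, and odor withdrawal to the laboratory freeze. Unlike frost, feeding is ours to control, so we needn't wait for a season.

In chips, adults straight from food can give a flat average where starved adults respond. The cause is unknown and experience differs between labs. With vapour this remains a suspicion, but overlooking it could mean rebuilding a working chamber. Check it as follows.

1. Leave the concentration unchanged, since more odor is unlikely to rescue fed animals.
2. Compare groups of ten or more after 0, 15, 30, 60 and 120 minutes on unseeded plates, logging mounting time too.
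3. Include air-only switches at each interval.
4. If all remain flat, test starved worms in the old chip. A response there would point to the new setup.
5. Otherwise, standardise on the shortest fast that works consistently.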